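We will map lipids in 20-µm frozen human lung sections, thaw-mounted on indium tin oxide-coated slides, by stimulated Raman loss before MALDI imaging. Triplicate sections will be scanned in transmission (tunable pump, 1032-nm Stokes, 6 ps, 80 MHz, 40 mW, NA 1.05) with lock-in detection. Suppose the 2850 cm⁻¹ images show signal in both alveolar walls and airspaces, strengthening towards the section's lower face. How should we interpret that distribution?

Signal in the airspaces is the telling detail, because they should contain almost no lipid, and it grows as the focus approaches the indium tin oxide. This coating absorbs in the near infrared, and tightly focused picosecond pulses can produce transient absorption and photothermal signals that the lock-in records alongside Raman loss. With an axial focus of roughly 1–2 µm, that background should peak at the slide and fade upwards, although a strong response can contaminate planes several micrometres away. Smeared lipid or embedding medium could also fill airspaces, but would show a C–H spectrum.

We will therefore treat the distribution as probable coating background, with wall lipid superimposed, and will not infer airspace lipid or a depth gradient. We will scan bare coated slide and tune off resonance to about 2700 cm⁻¹, where coating signal should persist and lipid signal should vanish. Upper planes will be used only where off-resonance signal is negligible. Otherwise, we will image adjacent sections on uncoated glass and register them to the MALDI maps.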